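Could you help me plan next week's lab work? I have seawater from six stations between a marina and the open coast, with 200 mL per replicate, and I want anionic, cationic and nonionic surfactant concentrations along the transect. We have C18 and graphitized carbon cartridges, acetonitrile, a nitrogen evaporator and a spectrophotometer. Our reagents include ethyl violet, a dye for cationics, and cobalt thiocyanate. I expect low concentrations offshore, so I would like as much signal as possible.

Plan on two extracts and six assays per replicate. Combining eluates may look like a way to gain signal, but it can cost you the cationics altogether. Even one part anionic to five parts cationic suppresses their reading substantially. Cationics, meanwhile, inflate cobalt thiocyanate readings by nearly half at equal concentrations. C18 collects mainly anionics and nonionics, and carbon mainly cationics and nonionics, so preserve that split.

Filter the water, pass it through C18, and load the collected flow-through onto carbon. Elute each into a separate vial with 8 mL of acetonitrile, dry under nitrogen, and redissolve in 4 mL of ultrapure water.

From each vial, use 1.1 mL for anionics (ethyl violet with sodium sulfate), 1.1 mL for cationics and 1.5 mL for nonionics. Subtract that cartridge's blank, divide by the calibration slope, and correct for extra dilution. For each class, add the two extract concentrations and multiply by 4/200.

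These effects are known from only a few model compounds. Check masking by spiking replicate extracts with cationic standard, and measure recovery with a mixed standard in salt water. Expect cationics to be underestimated.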